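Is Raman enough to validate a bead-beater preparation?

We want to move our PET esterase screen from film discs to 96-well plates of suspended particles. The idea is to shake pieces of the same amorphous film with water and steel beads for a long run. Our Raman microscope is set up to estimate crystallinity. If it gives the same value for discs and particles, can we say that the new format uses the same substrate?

No, because two PET samples can share a crystallinity value and still have different amounts of mobile and rigid amorphous material. Prolonged wet homogenization does exactly this to amorphous film, trading mobile for rigid. The effect is known for homogenization, so measure whether your bead beater does it too, and do not count on the water to prevent it.

Take a disc and some dried particles to a differential scanning calorimeter that has been calibrated for heat capacity. Analyze the initial heating scan, since the samples lose their history once they melt. Concentrate on how far the heat capacity jumps at the glass transition, as that jump reflects just the mobile material.

The jump per gram, divided by 0.405 J/(g·K), is your mobile fraction. The melting enthalpy minus the absolute cold-crystallization enthalpy, divided by 140 J/g, is your crystalline fraction. Whatever is left out of 1 is rigid.

If the particles have a smaller jump at the same crystallinity, run the screen with them as a separately described substrate, and rank your enzymes within that format.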